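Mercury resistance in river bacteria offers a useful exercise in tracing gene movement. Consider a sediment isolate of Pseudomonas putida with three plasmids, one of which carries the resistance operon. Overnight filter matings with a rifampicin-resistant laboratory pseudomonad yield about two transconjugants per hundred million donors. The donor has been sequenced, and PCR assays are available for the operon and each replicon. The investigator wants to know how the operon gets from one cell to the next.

The usual approach is to type many colonies from this cross, but they all share any bias imposed by its recipient. At around 10^-7 per donor or lower, selection can recover fusions and transpositions, and the recipient may determine which appear. Even two recA⁻ laboratory E. coli strains can yield different products at similar frequencies.

Divide the effort among three counterselectable recipients of different lineages, mating each with the same four independent donor cultures. Type 20–30 colonies per recipient for the operon and every replicon, and compare their plasmids with the donor's by long reads. Tabulate recipients separately, adding another if they disagree. Evidence for recipient effects is narrow and laboratories differ, so this table is your test of whether they occur in pseudomonads.

Next, transform each product into one plasmid-free host and mate it with a common recipient and its original recipient. A large rise in frequency suggests a rare rearrangement followed by efficient conjugation. No transfer suggests a missing helper. Confirm dependence by testing the original resistance plasmid alone, with that helper, and with a transfer-defective version.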